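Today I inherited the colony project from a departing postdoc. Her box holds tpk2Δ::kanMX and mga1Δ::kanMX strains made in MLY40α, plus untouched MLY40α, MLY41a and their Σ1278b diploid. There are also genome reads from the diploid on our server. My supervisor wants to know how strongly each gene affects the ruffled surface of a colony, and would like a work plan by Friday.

Ordinarily I would plate each knockout beside its parent, but that assigns any interaction with the background to the deleted gene. MLY40α has RIM15 1216G>T, a stop at codon 406 that eliminates the kinase domain. MLY41a is intact. The stop barely changes the parent's ruffling, yet makes the normally slight effects of these two deletions pronounced. I must regard her knockouts as double mutants.

First, I will sequence RIMM15 in our haploids and scan the diploid reads for stops and frameshifts. Heterozygous sites will show where the parents differ, and RIM15 should be among them.

Second comes the work that matters most: remaking both deletions in verified RIM15⁺ MLY41a. If that stock fails to revive, I will repair the MLY40α allele or cross it out, then sequence again.

Third, I will keep lineage, ploidy and mating type constant in every comparison. Being MATα reduces complexity a little here whatever the RIM15 allele, and the largely smooth diploid is no control for a haploid.

Fourth, if old and new knockouts disagree, I will cross each new one to a MATα rim15Δ::natMX strain of this lineage. Tetrad dissection and marker scoring will give me wild type, each single and the double in both mating types.

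Fifth, I will grow them all together on yeast extract and peptone agar with 0.5% glucose, and grade several coded segregants per genotype on day six. Within a mating type, a double-mutant loss exceeding the summed single losses indicates synergy. The grades are only ranks, so that sum is rough.

Finally, I will restore RIM15 in the doubles, expecting the mild single-deletion appearance. This is worth doing because the existing evidence is qualitative. I expect doubles to keep some structure, and the stop to be gentler than a full deletion. Any claim about invasion or other traits will need its own assay.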